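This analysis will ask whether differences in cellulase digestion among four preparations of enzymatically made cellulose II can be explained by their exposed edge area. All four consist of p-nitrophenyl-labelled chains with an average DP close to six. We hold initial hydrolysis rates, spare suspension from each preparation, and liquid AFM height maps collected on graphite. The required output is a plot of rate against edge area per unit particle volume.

Edge area per volume equals perimeter × thickness divided by footprint area × thickness, or simply P/A. The result therefore rests on the outlines, which graphite does not give reliably. There this material forms soft, rounded features that the tip tracks poorly, although their height is deceptively close to that of the rigid sheets seen on mica. We will set the existing maps aside and reimage every preparation on mica.

1. We will disperse each preparation in water at 4 mg/mL and spread 60 µL over 1 cm² of freshly cleaved, untreated mica.
2. After 16 hours of air-drying at room temperature, we will rinse with deionised water and clear droplets with gentle carbon dioxide.
3. We will apply a hydrophobic border, let it set, mount the sample and add 220 µL of 50 mM sodium acetate, pH 5.0.
4. We will use low-force tapping with a probe of about 0.25 N/m and 5 nm radius. Outlines must agree in trace and retrace and survive rescanning. Phase will serve only as supporting evidence of rigidity, because adhesion also affects it.
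5. We will exclude overlapping aggregates. If fields are crowded, we will reduce the loading equally for all four preparations.
6. We will take several height profiles per isolated sheet, expecting about 0.5 nm × DP plus a little for the label. Heights of 8–10 nm will be flagged as possible double sheets or longer chains.
7. For each preparation, we will divide the summed perimeters of single sheets by their summed areas and plot the hydrolysis rate against that ratio.

The ratios will describe mica-bound, dried and rehydrated sheets. Support effects are known mainly qualitatively, and either surface may reorganise or select particles. Dilute, never-dried deposition is untested and the effect of drying is unknown, so any link to digestion in suspension will remain provisional.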